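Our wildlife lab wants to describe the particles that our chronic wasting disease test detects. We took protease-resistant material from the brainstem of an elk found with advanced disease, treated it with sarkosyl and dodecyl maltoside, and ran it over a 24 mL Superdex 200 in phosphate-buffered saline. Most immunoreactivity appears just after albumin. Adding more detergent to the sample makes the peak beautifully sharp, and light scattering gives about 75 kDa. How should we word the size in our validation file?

Your sample contains detergent, but your running buffer has none. Under those conditions, large prions apparently adsorb to the resin until micelles of about 70 kDa sweep them off. Extra detergent can sharpen that peak, and the micelles can supply most of its scattering.

The evidence comes from hamsters and mice, and labs disagree, so test your elk material directly. Late-disease protease-resistant particles are generally hundreds of kilodaltons to megadaltons, though small oligomers can prevail early in infection or after in vitro amplification. Work under your usual prion containment, and give step 4 priority.

1. Assay fractions from before the void until well past the micelles, naming them only by volume.
2. Inject a matching detergent blank. If it reproduces the scattering, you cannot attribute 75 kDa to protein. Estimate micelle concentration as (total detergent − critical micelle concentration) / aggregation number.
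3. Rerun with both detergents in the buffer. Movement to roughly 9–13 mL suggests adsorption and need not mean reassembly.
4. Put the load and peak on iodixanol velocity gradients alongside monomer and size markers, including a gradient with detergent. Match sample density to the top layer so particles cannot concentrate and reaggregate there. Truly small particles stay near the top.
5. Assay before and after 300 kDa ultrafiltration. Heavy loss is only supporting evidence, since membranes also bind protein.
6. For an approximate mass, spin samples and standards without a gradient at several forces for a fixed time. Find the force giving a top-to-bottom supernatant concentration ratio of 0.5, fit log mass against log force for the standards, and extrapolate. Elongation and bound lipid probably make this estimate low.

For now, enter "size undetermined". If sedimentation contradicts the column, report the sedimentation bound, along with species, tissue, disease stage and standards.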